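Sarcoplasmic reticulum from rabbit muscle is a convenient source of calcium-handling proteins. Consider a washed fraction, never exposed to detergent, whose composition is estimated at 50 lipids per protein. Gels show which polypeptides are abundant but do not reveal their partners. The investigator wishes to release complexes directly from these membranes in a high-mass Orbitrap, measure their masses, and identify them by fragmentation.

Choose supercharger strength according to lipid content. Synthetic liposomes may hold twenty times more lipid per protein than this fraction, which helps explain their need for powerful additives. Crowded natural membranes should require less charging assistance, but their tendency to aggregate endangers long acquisitions. Plain glycerol, although customarily removed before native analysis, offers sufficient charging for such vesicles while helping to keep them stable.

Homogenize the membranes in 500 mM ammonium acetate. Cavitate under nitrogen near 750 psi for 20 minutes on ice, adjusting pressure to obtain 100–200 nm vesicles. Wash on a 100 kDa filter and bring to about 300 μg/mL protein in the same solution with 5% (v/v) glycerol. Spray from uncoated 4–5 μm emitters at 1.2–1.5 kV, starting near −160 V desolvation and 300 °C. Fragment isolated complexes by combined electron capture and collisions, averaging about 2,000 microscans.

The concentration rests on limited bacterial evidence. Verify against a glycerol-free control that it improves in-source release and sustains the signal. Expect detection to favor abundant proteins with large exposed domains.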